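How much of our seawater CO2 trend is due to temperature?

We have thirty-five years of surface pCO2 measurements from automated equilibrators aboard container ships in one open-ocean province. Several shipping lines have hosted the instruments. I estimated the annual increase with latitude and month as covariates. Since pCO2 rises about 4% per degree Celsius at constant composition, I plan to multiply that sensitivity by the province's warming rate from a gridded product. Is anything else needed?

Check that the warming rate applies to the water your ships crossed. Moving routes add a trend roughly equal to the spatial gradient times their drift. For illustration, drifting seven degrees of longitude toward colder water, at 0.1°C per degree, over thirty-five years adds −0.02°C per year. That could erase or reverse the warming, and your covariates would miss it. Drift toward warmer water would exaggerate it.

1. Extract the cells and months you sampled from your gridded product, binned and weighted like the pCO2 data. Separately extract every cell and month in the province.
2. Give both the same model: temperature = month effect + a × centered latitude + b × year + error. Compare b and its interval. This is the essential check.
3. If they differ, split sampled temperatures into cell-and-month climatology and anomaly, and refit each. Any climatology trend comes from sampling, while the anomaly trend estimates local warming. Also plot longitude against year and refit on consistently visited cells.

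The evidence comes from plankton surveying, and step 3 is only a suggested diagnostic. If disagreement persists, restrict your conclusions to the sampled tracks, since their carbonate chemistry may be unrepresentative too.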